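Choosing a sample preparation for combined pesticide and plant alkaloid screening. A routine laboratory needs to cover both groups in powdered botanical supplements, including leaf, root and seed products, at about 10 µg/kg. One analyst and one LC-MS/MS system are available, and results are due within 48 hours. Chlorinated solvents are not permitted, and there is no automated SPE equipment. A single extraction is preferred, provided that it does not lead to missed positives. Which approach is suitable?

Use one acidified acetonitrile/water extraction, and remove an aliquot for alkaloids before adding QuEChERS salts for the pesticides. Polar alkaloids, particularly pyrrolizidine N-oxides, can partition poorly into acetonitrile, and protonated tropanes such as atropine and scopolamine may also stay in the water, so testing only the upper layer risks missed positives.

A practical starting procedure is:

- Weigh 2 g, add labeled internal standards and 10 mL of water, and soak for 15 to 30 minutes.
- Add 10 mL of acetonitrile containing 1% formic acid, shake for 20 minutes and centrifuge.
- Remove 0.5 mL for alkaloids, dilute five- to tenfold with aqueous mobile phase and centrifuge again.
- Add 4 g of magnesium sulfate and 1 g of sodium chloride to the remainder, shake immediately and centrifuge.
- Clean 1 mL of the upper layer with 150 mg of magnesium sulfate and 25 to 50 mg each of PSA and C18. Freeze out seed fats first, measure acidic pesticides before PSA, and avoid graphitized carbon, which retains planar compounds.

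Run two injections per sample, so the alkaloid gradient can separate the important isomers. One analyst should manage about 15 to 20 samples with controls in a day, run them overnight and review on day two.

Sensitivity is the main constraint, since 10 µg/kg gives only 0.1 to 0.2 ng/mL in the diluted alkaloid fraction. Test that in your worst matrix first. Then validate across leaf, root and seed products, aiming for at least 95% detection at the target level. Suppression varies widely among botanicals, so run each unfamiliar product with its own 10 µg/kg spike, and quantify positives by standard addition.

Where the alkaloid spike fails, extract a second portion with 0.05 M sulfuric acid and concentrate it on mixed-mode cation exchange cartridges using a manual manifold. Ordinary buffered QuEChERS alone is simpler if your list contains only alkaloids shown to partition well. Don't assume that of tropanes, since the usual added water can markedly lower their signal in citrate QuEChERS of dried tea. Other botanicals may differ, so compare raw spike areas with and without water before choosing that route. Glyphosate and similarly polar pesticides need a separate method, and those requiring GC must be outsourced or declared out of scope.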